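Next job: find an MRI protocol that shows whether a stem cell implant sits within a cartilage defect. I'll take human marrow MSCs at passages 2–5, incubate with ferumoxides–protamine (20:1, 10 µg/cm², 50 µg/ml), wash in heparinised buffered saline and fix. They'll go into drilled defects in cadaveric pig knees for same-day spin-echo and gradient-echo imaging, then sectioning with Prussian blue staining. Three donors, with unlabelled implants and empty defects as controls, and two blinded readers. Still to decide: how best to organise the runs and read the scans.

What will the scanner actually respond to? Ferumoxides disturbs the local field and shortens T2 and especially T2*, so I'm looking for a dark region. Trapped air, drill fragments and subchondral bone can also look dark, and could mimic an implant with no cells present. They would need to fill much of the defect to fool me consistently, and the empty and unlabelled controls would expose that. I'd irrigate thoroughly and fill and close the joints under saline. The heparin wash should limit loose label, and sections will show whether the iron is in cells.

Then there is blooming. On gradient echo, the dark region can extend beyond the implant and hide a gap or small displacement. That matters at the margins, but spin echo refocuses much of the effect, and comparing the two against sections is the point of this experiment.

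I also wonder about iron impairing cartilage formation. However, these cells are fixed and imaged the same day, so no differentiation is required. That only becomes relevant in a later living repair study.

I'd go ahead, putting all three conditions from each donor's run into each knee, rotating their positions and randomising scan order. I'd include some deliberately displaced or partly filled implants so that readers have real failures to detect. Keeping coil, orientation and resolution constant, I'd acquire proton-density and T2-weighted spin echo plus gradient echo at several echo times, using slices of roughly 1 mm in two planes. Readers would score each sequence separately for presence, position and fill, against matched Prussian blue sections. I expect labelled implants to be clearly dark, with gradient echo the most sensitive and spin echo better for boundaries, and I'd choose the protocol on localisation accuracy.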